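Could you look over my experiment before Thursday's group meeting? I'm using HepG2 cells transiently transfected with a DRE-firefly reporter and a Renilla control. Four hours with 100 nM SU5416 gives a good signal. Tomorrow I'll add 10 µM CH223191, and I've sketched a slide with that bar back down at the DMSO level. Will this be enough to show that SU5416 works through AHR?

Redraw that bar near SU5416 alone. Despite your hundredfold excess, SU5416 largely escapes CH223191 in short hepatoma assays while still requiring AHR, so a high reading won't rule out the receptor. Other groups have had mixed results, so verify this in your cells.

Run an SU5416 dilution series, reaching below its EC50, with and without 10 µM antagonist. Include 1 nM TCDD both ways to confirm that blockade works. If TCDD drops and SU5416 barely moves, compare AHR-knockout and parental cells. Losing induction in the knockout is the evidence you need.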